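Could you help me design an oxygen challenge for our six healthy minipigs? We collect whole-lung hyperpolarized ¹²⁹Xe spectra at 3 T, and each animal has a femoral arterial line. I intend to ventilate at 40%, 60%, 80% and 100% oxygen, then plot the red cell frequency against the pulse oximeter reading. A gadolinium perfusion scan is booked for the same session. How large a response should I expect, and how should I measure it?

Put arterial oxygen pressure from that femoral line on your horizontal axis. The oximeter will read nearly 100% throughout, yet the red cell peak will probably drop about 2 ppm. Pig blood moves downward with oxygenation, the reverse of ours, and does not seem to stop at saturation.

Pencil in 208.8 ppm at 180 mmHg and subtract 1 ppm per additional 100 mmHg, up to about 390. Support for those figures is slim, so let your own regression replace them.

Shuffle the four settings for each animal, wait about 20 minutes at each, and draw blood immediately before scanning at a fixed inflation. Save the gadolinium for last, because it could alter the shifts.

Fit the time-domain signal with Lorentzian gas and red cell lines and a Voigt membrane line. Seed the fit from your averaged spectrum, since limits centered on the human 218 ppm can miss your peak.

Finally, report the distance between the dissolved peaks. It should shrink from around 12 to 10 ppm while the membrane barely moves. If both slide equally, examine your gas reference.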